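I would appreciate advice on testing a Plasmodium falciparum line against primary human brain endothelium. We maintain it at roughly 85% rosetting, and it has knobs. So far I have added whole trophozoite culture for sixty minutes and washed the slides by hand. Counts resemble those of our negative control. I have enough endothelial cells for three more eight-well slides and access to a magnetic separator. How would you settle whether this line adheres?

Most people would reach for the magnet, but mature rosetting cells aggregate with one another once purified. Pipetted rosettes promptly reform, and heparin can block adhesion itself. Let the parasites land while they are still too young to rosette.

1. Seed fibronectin-coated slides at least 48 hours beforehand, aiming above 70% confluence.
2. Give each well 500 µL of synchronized, unpurified rings in endothelial medium without heparin, at 5% parasitemia and 1% hematocrit.
3. Grow them overnight to pigmented trophozoites at 37°C with 5% CO₂.
4. Replace hand washing, which dislodges these weak binders. Detach the chambers and leave the slide upside down on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes.
5. Fix with 2% glutaraldehyde for an hour, apply Giemsa and calculate cells per mm² over ten or more preassigned fields.

Success varies between groups, so validate this using both starting stages and nonrosetting binding and nonbinding controls. Immunostain parallel wells for the rosetting variant. Primary cells may bind fewer parasites than immortalized ones, and static binding does not demonstrate sequestration in patients.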